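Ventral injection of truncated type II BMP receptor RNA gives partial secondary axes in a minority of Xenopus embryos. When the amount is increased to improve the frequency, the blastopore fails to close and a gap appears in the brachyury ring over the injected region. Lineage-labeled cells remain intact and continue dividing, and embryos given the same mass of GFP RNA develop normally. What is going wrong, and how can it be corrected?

Most likely the receptor is blocking Nodal/activin signaling as well as BMP, probably by tying up shared ligands or partner receptors. Blocking BMP alone should dorsalize ventral mesoderm while leaving brachyury expressed, so the gap points to failed mesoderm induction, which also explains the open blastopore. The healthy labeled cells and normal GFP controls argue against cell death or general RNA toxicity.

Go back to the highest dose that leaves the brachyury ring complete, using a twofold dilution series scored at stage 10.5 to 11, and raise the frequency through targeting instead. Choose four-cell embryos with clear dorsoventral pigment differences and inject 2 to 5 nl into the marginal zone of each darker ventral blastomere, close to the ventral midline. Keep the tracer, and score axes among correctly targeted embryos.

This cross-inhibition may not occur in every setting, so confirm it by staining early gastrulae for phospho-Smad1 and phospho-Smad2. A selective dose should lower only phospho-Smad1 in labeled cells, whereas the high dose should lower both. Stay below the dose at which phospho-Smad2 falls. Alternatively, test whether the high dose blocks brachyury induction by activin or Nodal in animal caps. If Smad2 signaling is intact, check goosecoid and chordin, since strong dorsalization can also repress brachyury through goosecoid.

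There may be no useful dose window, since in animal caps this receptor can suppress Smad2 while only partly blocking BMP. In that case, switch to the truncated type I BMP receptor (tBR, ALK3), or to noggin RNA, titrated from about 5 to 50 pg. Repeat the phospho-Smad2 check, as neither is guaranteed to be selective. Noggin is potent but spreads beyond the injected cells, so tBR is better if you need a cell-autonomous effect. Expect partial axes even then, because BMP inhibition alone usually induces a trunk without a head. For heads, add a Wnt inhibitor such as dkk1 or frzb.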